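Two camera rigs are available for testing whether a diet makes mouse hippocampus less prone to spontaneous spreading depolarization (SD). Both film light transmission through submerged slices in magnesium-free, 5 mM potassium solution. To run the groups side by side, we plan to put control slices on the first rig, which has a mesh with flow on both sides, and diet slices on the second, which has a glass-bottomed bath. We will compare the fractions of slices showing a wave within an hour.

Start from what generates each count. Among n slices, the expected number with SD is n × p, where the baseline probability p is set largely by species and chamber. For mouse tissue, p is around 0.8 when solution reaches both faces and around 0.2 when it reaches only the top.

Let the diet multiply that probability by r. The planned comparison then estimates

diet fraction / control fraction ≈ (0.2 × r)/0.8 = r/4.

An ineffective diet, with r = 1, would thus appear to prevent three-quarters of SD. Matching the solutions cannot remove this bias. The baselines cancel only when the preparations match.

It follows that you should give both rigs two-sided flow and split each group evenly between them. Do not simply correct by a factor of four, because the baselines are approximate and come from limited evidence. Measure your own with control slices. Count SD when transmission rises by roughly 15% in a front moving at 3–4 mm/min, and score faint, nearly simultaneous brightening separately as probable seizure-like activity.

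The same reasoning argues against repeating the design in submerged rat slices. They mostly give seizure-like events, and with p near zero there is almost no SD for a diet to prevent.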